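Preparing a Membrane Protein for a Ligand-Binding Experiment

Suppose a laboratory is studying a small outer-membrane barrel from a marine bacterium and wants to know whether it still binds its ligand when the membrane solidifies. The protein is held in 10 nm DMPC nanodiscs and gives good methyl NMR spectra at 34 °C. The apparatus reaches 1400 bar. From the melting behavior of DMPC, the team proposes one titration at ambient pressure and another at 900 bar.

A quick comparison of those titrations could wrongly conclude that gelation leaves binding unchanged, when both were probably performed in mostly fluid lipid. A disc this small holds only about four lipid shells around the barrel. According to simulations, the inner two stay disordered to accommodate its surface, and ordering farther out is delayed. The effect resembles lowering the melting temperature by about 10 °C.

Begin by estimating the midpoint from P ≈ s(T − Tm) + ΔP. For DMPC, take the slope s as 60 bar/°C, the protein-free melting temperature Tm as 25 °C and the protein offset ΔP as 600–650 bar. At 34 °C, empty discs gel near 540 bar, but loaded ones need almost 1200 bar.

Next, choose a temperature that centers the transition in the accessible range. Here, 26 °C places it near 700 bar. Do not rely on the formula outside 25–35 °C.

Then measure the offset, because the starting values rest on one protein, lipid and disc size. A different protein could change even its sign. Record proton spectra of loaded and empty discs every 100 bar, allowing 15 minutes per step, and locate each sigmoidal inflection in acyl-chain intensity. Cool the sample if the signals remain strong without an inflection, and warm it if they are weak from the outset.

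Confirm that warming raises the inflection pressure and that a low-melting unsaturated analog abolishes it. A steady decline is insufficient evidence of gelation.

Now place the titrations on opposite sides of the loaded-disc transition. Describe the upper condition as gelled outer lipid surrounding a probably fluid-like layer. NMR averages over the shells, and the simulations supporting this picture omit the scaffold.

Finally, read the protein spectra against the same curve. Gelation can broaden lipid-facing methyls and give interior methyls a second, slowly exchanging peak. Look for that transfer of population before ascribing lost intensity to relaxation or ligand binding.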